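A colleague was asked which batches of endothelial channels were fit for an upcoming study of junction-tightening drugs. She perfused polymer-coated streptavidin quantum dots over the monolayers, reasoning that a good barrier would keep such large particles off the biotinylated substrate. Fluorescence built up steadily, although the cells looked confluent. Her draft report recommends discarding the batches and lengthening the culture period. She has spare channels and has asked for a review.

Most people would start as she did, with the biggest probe on the shelf as a test for holes. That works only if the probe must pass between cells. These dots appear to travel through cell bodies, and a healthy resting monolayer can show about four times the apparent permeability to them that it shows to albumin-sized avidin. Her test could therefore reject perfectly good cultures.

The decision should rest on FITC-avidin and phycoerythrin-NeutrAvidin, which share the junctional route. She should run both in the spare channels, with dots for comparison.

First, she should establish without cells that signal is proportional to concentration and that the coating has a large excess of binding sites. She can then perfuse each tracer at about 0.1 µM in 1% albumin, record luminal intensity I₀, and image the substrate after a brief flush every two minutes for about twenty minutes.

The slope of captured intensity I gives P = (dI/dt)(V/A)/I₀, where V/A = ab/[2(a+b)] for channel width a and height b. Both intensities must measure tracer amounts in the same stretch of channel.

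She should end with 10 nM platelet-activating factor to expose the otherwise faint protein leak sites, then map deposits onto cell borders and nuclei. Border lines and corner spots mean junctional passage. A dot haze that spares nuclei suggests the cellular route, although cytoplasmic retention looks the same until cell removal or a biotin-free control separates them. Lectin staining is also worthwhile, because glycocalyx damage may greatly increase dot flux while barely affecting avidin.

If baseline protein permeabilities fall within the laboratory's usual range, with the larger protein clearly slower, the dot signal is no reason to condemn the junctions. The fourfold figure should not become an acceptance limit, since it may vary with cell type and dot formulation.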